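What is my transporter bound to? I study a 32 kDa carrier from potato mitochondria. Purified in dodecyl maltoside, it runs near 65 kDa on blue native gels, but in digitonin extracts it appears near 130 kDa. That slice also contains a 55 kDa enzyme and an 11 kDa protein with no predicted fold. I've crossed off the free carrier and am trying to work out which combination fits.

Put the free carrier back on your list. Bound detergent and lipid can change a small membrane protein's apparent size about twofold while it stays monomeric, and your two samples differ in both.

The most useful experiment is to spike purified carrier into the digitonin extract, using a tag or a carrier-free extract to distinguish it. Alternatively, match the lipid and the detergent type and concentration. If it moves to 130 kDa with detergent and lipid alone, no partner is needed to explain that position.

The 11 kDa protein also defeats arithmetic, since it could shift a complex upward or enter the slice as a self-oligomer. Run each component alone at several concentrations, looking for native ladders that collapse in SDS. Then run verified candidate complexes, kept cold and under matched conditions, and probe entire lanes.

Claim a partner only if co-immunoprecipitation tracks the band through knockout and rescue material with expression checked. Findings vary among laboratories, so test how much your particular carrier shifts.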